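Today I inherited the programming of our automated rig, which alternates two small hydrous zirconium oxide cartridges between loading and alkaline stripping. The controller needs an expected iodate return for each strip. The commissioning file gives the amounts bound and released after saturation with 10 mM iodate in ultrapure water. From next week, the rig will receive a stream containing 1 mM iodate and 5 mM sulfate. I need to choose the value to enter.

The commissioning loss will not transfer, either as a fraction or per gram, because the alkali-resistant residue depends on the loading solution. It appears with concentrated pure iodate and mostly vanishes with weaker feed containing sulfate, perhaps because sulfate competes for those sites too. I should expect a smaller load that comes off almost entirely. I will load fresh cartridges with next week's stream, strip with 0.1 M NaOH, and divide iodate released by net iodate bound. After several cycles, reconditioning with 0.1 M HCl between them, I will enter the settled value.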